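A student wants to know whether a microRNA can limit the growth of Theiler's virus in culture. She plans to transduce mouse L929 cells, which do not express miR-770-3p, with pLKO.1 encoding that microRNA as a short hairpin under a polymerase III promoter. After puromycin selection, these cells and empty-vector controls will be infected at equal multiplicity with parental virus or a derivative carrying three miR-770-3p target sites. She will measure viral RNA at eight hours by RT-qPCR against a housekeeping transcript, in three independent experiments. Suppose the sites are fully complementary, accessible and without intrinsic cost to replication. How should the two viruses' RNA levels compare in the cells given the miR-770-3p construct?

The virus carrying the target sites should yield substantially less RNA than the parental virus in cells expressing miR-770-3p.

Theiler's virus has a positive-strand RNA genome that also serves as its messenger. Fully complementary sites allow microRNA-loaded Argonaute 2 to cleave it, removing templates for both translation and replication. The selected cells contain the microRNA before infection, and a cut at any of the three sites is enough to inactivate an RNA molecule.

Could the artificial hairpin be processed too inaccurately to work? It would have to yield almost no usable guide strand. Polymerase III hairpins are routinely cut by Dicer and loaded into Argonaute, which is what pLKO.1 is built for. A cut displaced by a nucleotide or two can alter seed-based targeting, but the guide would still pair extensively with these sites and direct cleavage. Processing is therefore unlikely to hide the effect.

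Parental RNA should stay near its empty-vector level, while the derivative should fall behind only in cells making the microRNA.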